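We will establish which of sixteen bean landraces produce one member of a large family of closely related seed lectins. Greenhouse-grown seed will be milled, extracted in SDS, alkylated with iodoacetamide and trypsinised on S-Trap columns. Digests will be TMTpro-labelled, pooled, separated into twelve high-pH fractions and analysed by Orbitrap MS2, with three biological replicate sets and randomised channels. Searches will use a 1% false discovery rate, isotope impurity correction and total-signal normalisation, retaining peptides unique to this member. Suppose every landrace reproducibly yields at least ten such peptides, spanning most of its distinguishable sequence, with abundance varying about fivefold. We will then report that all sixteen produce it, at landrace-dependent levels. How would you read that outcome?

Ten unique peptides with broad coverage would be strong evidence that this lectin is in the pool. Chance misidentification or confusion with a close relative is unlikely to explain so many. Assigning it to every landrace is a separate step, however. In TMT, the sequence fragments come from all sixteen samples together, and only the reporter ions say which samples contributed. A single producer could supply all ten identifications.

Reporter quantification works best when a protein is present everywhere and only its amount varies. Bean landraces need not meet that condition, since individual lectin genes can be missing or silenced. You therefore need a true absence to give an empty channel, and with MS2 it usually will not. Other peptides enter the isolation window with the target and release their own reporters. Seed digests are dominated by phaseolin and related lectins, which provide plenty of background in every channel.

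Twelve fractions reduce this co-isolation without eliminating it. Impurity correction handles isotopic spillover between labels, and normalisation handles loading, but neither removes reporters from contaminating peptides. Sequence uniqueness does not help either. Because the background comes from each landrace's own proteins, it can reproduce across biological replicates and follow the sample through randomised channels. A fivefold range could therefore be real variation among producers, or the compressed difference between producers and landraces that make none.

I would read the outcome as showing that at least one landrace produces the lectin, most probably including those with the highest signals, while the low ones remain unresolved. Before reporting all sixteen, make one addition: analyse unlabelled, unpooled digests of each landrace by targeted parallel reaction monitoring, requiring co-eluting sequence fragments for several unique peptides, with intervening blanks to exclude carryover. All sixteen may prove positive, but I am confident that the pooled data alone would not establish it.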